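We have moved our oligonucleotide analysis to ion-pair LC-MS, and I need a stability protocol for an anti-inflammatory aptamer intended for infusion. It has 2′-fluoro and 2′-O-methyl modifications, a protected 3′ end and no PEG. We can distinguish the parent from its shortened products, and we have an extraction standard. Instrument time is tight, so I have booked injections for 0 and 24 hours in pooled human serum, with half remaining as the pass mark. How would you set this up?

Spend your injections on a time course in several individual sera, with a clinically validated aptamer run in parallel. Serum choice can move a half-life more than tenfold, however precise the detector. Your pass mark could reject an approved drug's oligonucleotide in one lot and accept a much weaker molecule in another.

1. Obtain three or more independent human sera without heat inactivation, and do not mix them. Include serum from your planned animal species as a separate question.

2. Order pegaptanib's oligonucleotide without PEG, with end protection as close to yours as possible. Unmodified RNA disappears too quickly to calibrate anything.

3. Use this reference to rank the sera by activity. Freeze aliquots of the most aggressive one for later candidates.

4. Incubate both molecules in every serum at 37 °C, keeping concentration and serum fraction identical. Quench samples at 5, 15 and 30 minutes and at 1, 2, 4, 8 and 24 hours. For time zero, quench the serum before adding aptamer. Shift the times if needed to put several points around each half-life.

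5. Normalize the parent peak to your extraction standard and then to time zero. Fit exp(−kt) and calculate the half-life as 0.693/k. Where over half survives to the end, give a lower bound.

6. Report candidate half-life divided by reference half-life, serum by serum. If both curves stay flat, find a more active serum.

7. Advance if the ratio reaches one in aggressive serum and the lifetime in ordinary sera suits your indication. Redesign if it is consistently lower, and do not count on PEG to cure nuclease sensitivity. Repeat borderline results independently and verify that surviving material binds.

The schedule and decision rule rest on little evidence, so check them against your own curves and repeats. Because pegaptanib is given into the eye, beating it does not establish suitability for infusion. Circulation time also depends on renal clearance and must be measured in vivo.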